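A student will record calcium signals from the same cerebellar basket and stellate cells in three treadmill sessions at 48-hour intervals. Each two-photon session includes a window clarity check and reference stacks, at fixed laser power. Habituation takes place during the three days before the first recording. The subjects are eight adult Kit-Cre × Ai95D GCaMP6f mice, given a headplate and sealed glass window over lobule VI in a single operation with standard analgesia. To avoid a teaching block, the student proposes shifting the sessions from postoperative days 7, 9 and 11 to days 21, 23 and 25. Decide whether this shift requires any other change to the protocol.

A window at three weeks is in a different state from a window at one week, so the first thing to consider is which way that difference runs. Around days 7 to 11, inflammation and glial responses to surgery may still be subsiding, and the mice may still be regaining normal activity. By days 21 to 25, both tissue and gait should generally be more settled, which helps when you want three comparable sessions. The extra fortnight does allow more dural thickening or bone regrowth, and this varies between mice. That is a risk, but the dates are routine for a sealed chronic window, and your clarity check at each session would already reveal it.

The indicator could also differ with time. Had you injected a virus during surgery, two more weeks might mean higher expression, altered calcium buffering and some unhealthy cells, making the fixed laser power worth revisiting. Here GCaMP6f comes from a genomic reporter activated by Cre, so its expression did not start with the operation and should be near a steady level in adults. For the same reason, there is little cause to expect a materially different labelled population. Basket and stellate cells are also mature at this age, so the delay crosses no developmental transition.

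Next is whether the mice would arrive equally prepared. Habituation fixed to days 4 to 6 would leave a long gap, but yours is defined as the three days before the first recording. It therefore moves to days 18 to 20 automatically. Analgesia stays tied to surgery, and any lingering drug effects become less relevant.

Finally, finding the same cells depends on how much the field changes between sessions. Those intervals remain 48 hours, the reference stacks remain available, and more fully healed tissue should, if anything, shift less. All eight animals move together, so you are not mixing early and late recordings.

Move the sessions to days 21, 23 and 25 and keep the rest of the protocol as written.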